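This entry covers testing object recognition in rats after hippocampal infusion of the GABA-A antagonist picrotoxin. Trusting a published "subconvulsive" dose risks mistaking side effects for memory loss. In young adult male Lister hooded rats, ventral picrotoxin at 150 or even 100 ng per side (0.5 µl over 1 minute) can cause wet dog shakes in most animals and full seizures in roughly one in ten. It also reduces exploration of the sample objects. Results differ between labs, so check this in your own setup.

The drug can produce these signs without shock or water restriction. They appear 5–30 minutes after infusion, overlapping a test begun at 10–20 minutes. Seizure-related activity or reduced sampling might weaken novelty preference, but disinhibition might instead disrupt recognition or novelty processing itself.

Pilot your dose against saline, scoring shakes and convulsions for 30 minutes, along with sample exploration, line crossings and novelty preference. If signs or reduced sampling appear, first try lowering the dose and matching sampling time, then retest without assuming that 100 ng is clean. A deficit that persists without these confounds or hyperactivity is probably real, while one that vanishes could reflect either their removal or weaker disinhibition.

In the main experiment, report signs for every infused rat. One approach is to exclude rats that convulse or explore for under 5 seconds in either 3-minute phase. This retains animals with milder signs, so test whether the deficit tracks those signs. Ruling out nonconvulsive seizures requires electrophysiology. Compare treatments on time at each object as well as the discrimination index, (novel − familiar)/(novel + familiar).

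The problem depends on site. In the same strain, dorsal picrotoxin at 150 ng per side lowers novelty preference with normal sampling and few signs, so that dose is reasonable there. For females, other strains or longer delays, score signs and sampling anyway, and check before redesigning the experiment.

Do not assume that short delays bypass the hippocampus, either. In male Lister hooded rats, dorsal muscimol at 500 ng per side impairs novelty preference at one minute, although either dorsal deficit could reflect memory, novelty processing or hyperactivity. Labs differ here too, so include counterbalanced dorsal muscimol if hippocampal dependence matters.

By default, pilot any ventral dose, and while signs or reduced sampling remain, report a deficit as reduced novelty preference with those confounds named.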